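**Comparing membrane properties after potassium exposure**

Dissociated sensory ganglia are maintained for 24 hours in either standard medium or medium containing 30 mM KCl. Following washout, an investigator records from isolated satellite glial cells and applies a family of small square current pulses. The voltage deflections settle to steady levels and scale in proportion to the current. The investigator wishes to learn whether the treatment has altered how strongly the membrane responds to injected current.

A spike threshold depends on how quickly current is applied, because sodium channels inactivate during a slow approach to it. In neurons, an abrupt pulse may therefore evoke a first spike at the usual current despite a loss of sodium conductance. Comparisons of firing after prolonged depolarization accordingly need ramps as well as steps extending to four times rheobase.

The cells recorded here are satellite glia, which do not fire action potentials. Their responses are passive over the tested range, so there is no onset spike to conceal a deficit. Conventional square pulses answer the question.

Measure resting potential first, and deliver the pulses from a common baseline voltage with the bridge balanced. For each sweep, subtract the baseline from the plateau voltage. Plot this difference against injected current and fit a straight line. Its slope is the input resistance, R = ΔV/ΔI, with millivolts divided by nanoamperes giving megohms. Compare resistance and resting potential between conditions, accounting for cells that came from the same preparation. A higher resistance means that a given current produces a larger voltage change.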